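Counting the bacteria left in water is meant to reveal how well a light-activated coating disinfects. Uncoated plastic seems the natural control, but when roughened it can remove many cells itself, probably by adhesion. The coated surface removes few in darkness, so subtracting the uncoated loss discards real killing.

Neuroscientists face something similar when they silence a fruit fly neuron with a protein and count its branches. Their control, a disabled copy, can also nudge branching, perhaps because some activity survives. A subtle effect may vanish unless flies with neither protein are included.

In each case, the yardstick has already moved some way towards the result being sought. Now consider a question from soil science.

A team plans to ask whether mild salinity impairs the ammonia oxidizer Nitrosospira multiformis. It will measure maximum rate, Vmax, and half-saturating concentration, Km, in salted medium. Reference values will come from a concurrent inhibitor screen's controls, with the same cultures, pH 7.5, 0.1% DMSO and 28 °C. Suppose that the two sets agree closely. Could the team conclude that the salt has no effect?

The reference has received an intervention of its own, the solvent DMSO. Like adhesion to bare plastic, any loss it causes falls on the control alone. And as with the flies, agreement could mean that neither group changed or that both did. Real salt damage might be declared absent.

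For reasons unknown, 0.1% DMSO can cut both Km and Vmax by roughly a tenth to a third in cells that grow normally, and this species seems more susceptible than Nitrosomonas europaea. Results differ among laboratories, so the team needs its own check. It should split about four washed cultures three ways, into plain medium, DMSO and salt, and measure complete curves together. Each parameter should get its own paired ratio and confidence interval, with the salt judged against plain medium.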